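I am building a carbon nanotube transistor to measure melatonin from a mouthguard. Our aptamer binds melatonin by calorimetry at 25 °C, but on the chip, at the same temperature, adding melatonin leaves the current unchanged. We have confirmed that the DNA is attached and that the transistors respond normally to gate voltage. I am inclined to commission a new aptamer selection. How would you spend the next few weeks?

A flat trace can arise when an aptamer is already folded into the shape it holds around its target. Melatonin is essentially uncharged in saliva, so the nanotubes rely on movement of the charged DNA, whereas calorimetry detects binding heat without needing such movement. At mouth temperature the free strand may fold differently and give a signal in either direction. I would postpone the selection.

Start by running the chip in artificial saliva at 18, 21, 25, 30, 35 and 37 °C. At each setting, wait for a steady baseline, then step up the melatonin about every 15 minutes. Do this in triplicate, alongside a nonbinding strand to catch direct adsorption on the nanotubes.

Keep the aptamer if it gives a consistent dose response across the temperatures the mouthguard will experience. Establish its direction and calibration there, in real saliva, and log temperature during wear. Replace it if it stays silent throughout the usable range.

This explanation is borrowed from cortisol sensors of another design, and tethering could also have impaired binding, so let the temperature series guide the decision.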